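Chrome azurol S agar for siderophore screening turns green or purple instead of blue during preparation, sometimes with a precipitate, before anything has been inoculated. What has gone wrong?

The likeliest cause is pH. The complex of dye, iron and the detergent HDTMA is only reliably blue in slightly acidic to neutral medium, and the agar tends to go green above that. Bring the PIPES base (about 30 g per litre) to pH 6.8 before autoclaving. Add the NaOH slowly, because PIPES free acid only dissolves as the pH rises and it is easy to overshoot.

Next, suspect the dye stock, particularly if you see purple or a precipitate, which suggests wrong proportions or undissolved HDTMA. Dissolve 60.5 mg of chrome azurol S in 50 ml of water and add 10 ml of fresh 1 mM ferric chloride in 10 mM HCl. Pour this slowly, with stirring, into 72.9 mg of HDTMA fully dissolved in 40 ml of warm water. The mixture is normally purplish before it meets the detergent, but should finish dark blue. Autoclave it separately, cool both parts to about 50°C, and add the 100 ml gently down the wall of the flask into 900 ml of base.

The third possibility is that something in the base is taking the iron. Phosphate, citrate and EDTA all compete with the dye, so keep potassium phosphate near 0.3 g per litre and leave out chelators. Rich, yellow media also make the blue look green. Use deionised water and acid-washed glassware throughout.

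To tell these apart, look at the stock first, and remake it if it isn't clear and dark blue. If it is, mix 1 ml with 9 ml of PIPES at pH 6.8, and another with 9 ml of your base. If only the base changes colour, check its pH after autoclaving, then omit ingredients one at a time.

Should your organisms need an incompatible medium, grow them on a low-iron version and overlay with the dye in PIPES and 0.9% agarose. Include a known producer, such as Pseudomonas fluorescens, which should give an orange halo.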